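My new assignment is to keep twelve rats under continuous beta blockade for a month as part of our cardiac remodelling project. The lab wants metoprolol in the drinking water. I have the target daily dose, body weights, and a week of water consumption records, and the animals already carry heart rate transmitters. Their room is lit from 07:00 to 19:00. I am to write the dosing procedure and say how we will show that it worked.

The natural first move is to multiply dose by weight, divide by daily water intake, and then confirm with bottle weights and a morning blood sample. Both checks could pass while blockade fades every afternoon. Rats do most of their drinking in darkness, so morning blood reflects recent intake, and bottles only give me a total.

I should first compare the half-life with the quiet period. Rats clear metoprolol quickly. Allowing two hours until I confirm the figure, 0.5^(hours ÷ half-life) leaves about an eighth after six hours without drinking and under 2% after twelve. A stronger solution would raise night-time exposure while adding little daytime cover, and sweetener would not slow clearance.

I will arrange plasma samples at 07:00 and just before 19:00, near the start and end of a pilot. The effect may outlast plasma levels, so I will also compare hourly heart rates with each rat's baseline for those hours. Since the project depends on uninterrupted blockade, I will ask our veterinarian now about osmotic pumps or a longer-acting drug.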